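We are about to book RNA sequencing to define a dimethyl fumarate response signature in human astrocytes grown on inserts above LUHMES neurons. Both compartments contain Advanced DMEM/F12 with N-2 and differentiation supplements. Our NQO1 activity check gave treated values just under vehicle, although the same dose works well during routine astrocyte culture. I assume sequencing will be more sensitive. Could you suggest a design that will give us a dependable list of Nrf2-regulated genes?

Try Neurobasal with B-27 as a replacement base before making any libraries. Advanced DMEM/F12 formulations can activate astrocytic Nrf2 even when neurons, cAMP and GDNF are absent. In co-culture, expect Keap1-directed drugs to read at or slightly below vehicle. Your list could therefore miss the very genes you want, and neither extra libraries nor omitting those supplements addresses the cause.

Seed inserts as usual but without neurons, using routine medium, your present medium and Neurobasal/B-27 for the planned duration. Assay NQO1, within its linear range, about 30 hours after vehicle or 40 µM dimethyl fumarate. A suitable medium has a vehicle value close to that in routine medium and retains the treated-to-vehicle increase. Where the baseline is raised, compare Nrf2 siRNA with non-targeting siRNA to establish the cause.

Then restore the neurons and verify differentiation and induction, since Neurobasal/B-27 has support only in astrocytes alone with 20 mM added KCl. The available evidence is small and concerns enzyme activity, so check NQO1 and GCLM transcripts by qPCR before choosing library numbers.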